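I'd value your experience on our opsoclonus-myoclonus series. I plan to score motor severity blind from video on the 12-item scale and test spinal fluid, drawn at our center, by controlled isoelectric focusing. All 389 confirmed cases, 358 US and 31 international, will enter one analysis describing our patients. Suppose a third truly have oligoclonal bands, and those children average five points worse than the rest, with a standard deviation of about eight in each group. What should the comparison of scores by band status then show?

The 31 international children catch my eye, since families who travel that far may bring more severe or longer-treated disease. But they are only 8% of the series, with the same scoring and assay as everyone else. Even if they scored eight points worse and half had bands, that would contribute only about half a point to the gap, so I would pool them as planned.

You'd have about 130 children with bands and 259 without, giving a standard error near 0.86. The band-positive group should score clearly worse, by about five points, with a 95% interval of roughly 3.3 to 6.7 and p well below 0.001. Individual scores will still overlap considerably.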